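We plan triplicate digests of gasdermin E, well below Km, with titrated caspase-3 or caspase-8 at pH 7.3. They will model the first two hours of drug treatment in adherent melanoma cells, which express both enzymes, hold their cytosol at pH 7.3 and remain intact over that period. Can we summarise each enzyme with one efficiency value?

One setting for two different candidates can skew a comparison when it misrepresents how either really operates. In simulations, a common charge correction can make calcium seem a poorer binder than magnesium. With your proteins, the danger arises when cells acidify, because caspase-8 cuts gasdermin E better at pH 6.5 than neutral assays suggest. Your cells stay at your buffer's pH, so one value each is appropriate.

Measure the fraction cleaved, f, before digestion nears completion. Calculate kcat/Km as approximately −ln(1 − f)/(E × t), where E is active enzyme concentration and t is time. Expect caspase-3 to lead, and report each mean and spread as measured at pH 7.3.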